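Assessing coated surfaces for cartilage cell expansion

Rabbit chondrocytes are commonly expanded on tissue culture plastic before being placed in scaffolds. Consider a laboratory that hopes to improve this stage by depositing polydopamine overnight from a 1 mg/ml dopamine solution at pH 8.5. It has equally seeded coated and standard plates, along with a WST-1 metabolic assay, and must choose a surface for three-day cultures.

Base the choice on a time course, since good attachment does not guarantee fast growth. Where cells already grow well, a protein-free polydopamine layer typically raises the signal during the first 12 hours, then leaves it below the control over 24–72 hours. Contact with the layer slows proliferation, although unbound polydopamine does not.

Compare the surfaces at 8 hours and daily thereafter, dividing background-subtracted absorbance by DNA-derived cell number. An unchanged quotient attributes the deficit to fewer cells. Standard plastic will probably yield more, but the literature is inconsistent, so confirm this with the chondrocytes in hand.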